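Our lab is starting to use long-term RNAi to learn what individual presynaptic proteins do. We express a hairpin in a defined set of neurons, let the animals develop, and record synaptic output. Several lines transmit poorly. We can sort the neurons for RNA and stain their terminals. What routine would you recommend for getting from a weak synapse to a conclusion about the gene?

Most people would begin by showing that the target is down and that predicted off-targets are intact. Both checks can pass while the release machinery has lost several parts. A functional partner can fall almost as far as it would under its own hairpin, and could produce the same weakness.

Build each validation around the partners that could mimic your phenotype. For fly Rbp, that means unc-13 first, then cac and Rim.

Collect neurons from knockdowns and non-targeting controls sharing the driver, transgenes and insertion site. Measure target and partners together by efficiency-corrected qPCR, normalized to stable references. Decide beforehand what decrease would matter, and accept a partner as intact only when its confidence interval rules that out. Follow any drop with active-zone staining, using direct knockdown of that partner as a yardstick where possible.

When partners fall, name them in your conclusion. An independent hairpin or mutant helps distinguish coupling from off-target silencing, and restoring the partner tests its contribution. Evidence for such losses comes from one neuron class, so check each system afresh.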